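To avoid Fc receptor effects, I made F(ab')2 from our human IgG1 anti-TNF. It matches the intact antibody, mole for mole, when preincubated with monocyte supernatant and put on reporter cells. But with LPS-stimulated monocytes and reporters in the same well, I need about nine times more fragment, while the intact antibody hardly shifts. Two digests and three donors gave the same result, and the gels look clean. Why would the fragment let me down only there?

My best bet is that your fragment is fine but has lost its anchor. Preincubation gives antibody a head start, whereas in co-culture it must intercept fresh, locally concentrated cytokine for hours. Intact IgG1 can offset this by binding monocyte CD64 and capturing cytokine at its source, so it holds its potency while F(ab')2 falls behind.

This is uncertain for TNF, so first block CD64 with a non-crosslinking reagent, which should weaken the intact antibody toward the fragment. An Fc-silent version, such as LALA-PG, should behave like the fragment, confirming Fc dependence without digestion. If so, use the higher dose and compare antibodies within one format.

Otherwise, consider:

1. Microbial contaminants invisible on gels may boost TNF output. Test for endotoxin and remake with low-endotoxin materials.
2. The intact antibody may suppress monocyte output. Check TNF mRNA, since anti-TNF can interfere with ELISAs.
3. Anti-hinge antibodies, if you use human serum, can bind F(ab')2 and form activating complexes. Switch to FBS or IgG-depleted serum.

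Add an irrelevant F(ab')2, processed identically, to the intact antibody titration. A shift implicates the preparation or anti-hinge antibodies. Also test it on monocytes with and without LPS, measuring TNF and IL-6.

Alongside, add each format and supernatant to reporters without preincubation, for the full co-culture duration. A gap there suggests slower capture or instability.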